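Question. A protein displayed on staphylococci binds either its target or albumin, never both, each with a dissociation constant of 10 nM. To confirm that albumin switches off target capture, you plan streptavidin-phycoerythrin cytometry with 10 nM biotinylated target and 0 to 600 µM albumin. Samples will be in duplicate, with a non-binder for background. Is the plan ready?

Model answer. An ingredient in enormous excess can disturb an assay through effects too weak to notice otherwise. In this format, concentrated albumin can inflate binders' signals without moving negative controls, so detecting partial competition normally calls for an unrelated target binder throughout the titration.

That inflation, however, needs target to remain bound. This protein holds albumin tightly, to the exclusion of target. With both partners in excess over displayed protein, occupancy is one half without albumin, but at 600 µM it is 10/[10 + 10(1 + 60,000)], or about one in 60,000. Practically nothing remains to be enhanced, and an upward baseline could not disguise the loss.

The plan is ready. Run it as written, subtract the non-binder, and expect the signal to collapse to background.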